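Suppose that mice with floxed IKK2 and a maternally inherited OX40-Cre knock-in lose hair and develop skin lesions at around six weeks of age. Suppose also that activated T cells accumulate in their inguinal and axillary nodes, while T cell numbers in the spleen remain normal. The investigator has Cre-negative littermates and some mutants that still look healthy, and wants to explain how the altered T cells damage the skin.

The disease in this cross is driven by deletion outside T cells. Lymphocytes hasten it but are not required, and even wild-type T cells become activated in mutant hosts. Since the driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, the probable cause is IKK2 loss in keratinocytes. Finding the allele intact throughout the epidermis and follicles would overturn that explanation.

Sort keratinocytes, T cells and B cells from the healthy mutants and Cre-negative littermates, and measure deleted and intact alleles by quantitative PCR. Deletion in B cells or Cre-negative mice suggests a germline event. A mutant's tail biopsy cannot establish one, because it contains epidermis, and negative OX40 staining cannot exclude recombination in skin.

If keratinocytes are recombined, the first experiment to try is mutant marrow into irradiated Cre-negative hosts, together with control marrow and wild-type marrow into mutants. Lesions that followed the mutant donor would force a rethink in favour of marrow-derived cells. The investigator should set aside the T cell explanation and begin with the epidermis.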